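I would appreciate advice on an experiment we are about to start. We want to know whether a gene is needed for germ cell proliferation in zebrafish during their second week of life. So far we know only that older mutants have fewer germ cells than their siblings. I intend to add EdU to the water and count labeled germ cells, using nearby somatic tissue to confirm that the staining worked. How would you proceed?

Make phospho-histone H3 your germ cell readout. Waterborne EdU may label most gonadal soma yet none of the expanding germline, so your control could falsely reassure you.

Fix closely staged siblings, identify germ cells with Vasa, and develop the histone stain with fluorescent tyramide. Include every germ cell with signal across its nucleus, since amplification and this scoring rule keep positives from being too scarce. Compare genotypes by each gonad's positive percentage, without inferring division rates.

The EdU problem may not occur everywhere. To check yours, run a wild-type pilot alongside successive germ cell counts.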